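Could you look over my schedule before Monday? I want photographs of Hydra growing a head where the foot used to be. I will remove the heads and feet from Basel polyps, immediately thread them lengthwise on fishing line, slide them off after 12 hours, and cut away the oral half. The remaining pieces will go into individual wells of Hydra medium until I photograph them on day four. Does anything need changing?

Go ahead as written. Prolonged aboral wounds give few or no heads when the regenerating oral end stays attached, probably because it regains its inhibitory ability first. Your cut at 12 hours already removes it. Strain would be a concern with AEP, but Basel responds well to prolonged injury.

Run the usual controls, with transversely impaled Basel lacking head and foot as the positive and impaled intact animals as the negative. On day four, count ectopic tentacles per animal as you take your photographs. Expect anything from single tentacles to complete heads.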